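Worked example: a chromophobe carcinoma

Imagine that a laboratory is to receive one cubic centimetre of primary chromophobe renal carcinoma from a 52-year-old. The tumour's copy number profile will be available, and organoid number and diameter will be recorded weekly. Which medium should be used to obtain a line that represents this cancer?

Most people would reach for the richest medium available. Yet chromophobe organoids, like those of other common adult renal carcinomas, form without R-spondin1 and A83-01. It is normal kidney organoids that suffer when either is removed, so adding them risks encouraging contaminants. Plate without both, and include EGF, which these cancers almost always require.

Two or three passages later, compare a chromosome loss confirmed in the specimen with its signal in the culture. A fading signal calls for another attempt, preferably from purer tissue. If the loss remains as pronounced, expand the line.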